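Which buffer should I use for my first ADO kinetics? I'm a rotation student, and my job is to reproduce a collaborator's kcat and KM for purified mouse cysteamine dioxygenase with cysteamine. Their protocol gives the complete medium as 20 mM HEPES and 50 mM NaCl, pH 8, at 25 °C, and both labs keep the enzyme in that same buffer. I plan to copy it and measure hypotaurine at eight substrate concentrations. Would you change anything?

The natural first move is to copy the collaborator's recipe, and here that is correct.

Plain buffer does become a problem when you want the most activity from this reaction, or when you compare it with glycerol-rich samples. In 55% glycerol, mouse ADO oxidizes cysteamine around seven times faster well below KM and around 2.5 times faster at saturation. Your target, however, is a pair of constants obtained without glycerol, and your stock brings none in. Adding it would move your values away from theirs even if your technique were perfect.

Here is how I would proceed.

1. Make the buffer exactly as written, adjusting the pH at 25 °C. Resist adding stabilizers or thickeners out of habit, since bovine serum albumin, sucrose and PEG-200 each slow this reaction.

2. Determine the enzyme concentration as your collaborator does. Ask whether their kcat is expressed per protein or per iron, and use the same basis.

3. Prepare fresh cysteamine, spreading your eight concentrations from well below their KM to well above it. Follow their mixing and aeration, because oxygen is also a substrate.

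4. Run each concentration in triplicate, alongside a blank without enzyme. Quench several early samples so that you can confirm that product accumulates linearly.

5. Quantify hypotaurine against standards prepared in the same buffer and quenched in the same way. Subtract the blanks and take the initial slopes.

6. Fit v = Vmax[S]/(KM + [S]) by nonlinear regression, and calculate kcat = Vmax/[E]. Compare both constants with theirs, allowing for the uncertainty in each fit.

7. Report the full composition, including 0% glycerol, so that the next person can match it too.

A faster enzyme would do nothing for this assignment. Go ahead with the plain buffer in the protocol.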